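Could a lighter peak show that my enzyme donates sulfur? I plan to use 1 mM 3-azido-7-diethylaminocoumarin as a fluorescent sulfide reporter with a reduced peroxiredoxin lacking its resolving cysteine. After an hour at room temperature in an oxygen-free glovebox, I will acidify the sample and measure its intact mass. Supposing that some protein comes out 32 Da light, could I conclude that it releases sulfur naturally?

Best answer: Most people would worry about air oxidation during the incubation, but your glovebox takes care of that. I would look at the reporter, because it is chemically active and shares a tube with the thing it reports on. Detection procedures can manufacture new species, which then get credited to biology. PCR does something comparable when strands from two splice variants pair up, producing bands that resemble additional variants. Your lighter protein could likewise be a product of the assay, suggesting an activity that the enzyme doesn't have.

So no, you couldn't conclude that. Millimolar azidocoumarin can react with this cysteine in an hour without copper or alkyne. Spectra can then show a sulfenamide at +230.27 Da, the azide minus N₂, together with sulfur loss at −32.06 Da. Run vehicle-only and thiol-blocked protein, where both peaks should be absent. Also soften the ion source. If the light peak falls as the adduct rises, it probably forms by fragmentation inside the instrument.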